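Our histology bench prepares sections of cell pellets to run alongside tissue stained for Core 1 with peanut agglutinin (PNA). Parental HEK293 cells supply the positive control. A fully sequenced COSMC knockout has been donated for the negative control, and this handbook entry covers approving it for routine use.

PNA stains the product of C1GALT1, which may stay slightly active without COSMC because COSMC2, formerly considered a pseudogene, apparently serves as a weak substitute chaperone.

1. Treat sections with neuraminidase, because sialic acid conceals Core 1.
2. Stain a C1GALT1-knockout pellet alongside, because it shows true background.
3. Compare them at sensitive, matched settings, because routine settings miss faint staining.
4. If the donated pellet stains more, adopt the C1GALT1 knockout instead. The excess is probably Core 1, so titrating it away sacrifices sensitivity.
5. Check every new line, because evidence for compensation covers few cell types.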